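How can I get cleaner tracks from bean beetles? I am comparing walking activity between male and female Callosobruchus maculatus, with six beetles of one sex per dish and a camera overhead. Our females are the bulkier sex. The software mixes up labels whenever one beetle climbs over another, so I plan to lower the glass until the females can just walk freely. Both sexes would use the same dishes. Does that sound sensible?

Your females are bulkier, so that glass would sit closer to their backs. Being able to walk does not mean walking normally. In fruit flies, going from 3 mm to 2 mm makes paths less straight and shifts female locomotion roughly 1.4 times as much as male locomotion. You could manufacture a sex difference.

Keep the headroom. Average each metric over the dish and count each video once. Swaps within a single-sex group usually barely change that average, which you can check by correcting a few videos.

For fruit flies I would specify 3 mm, but the evidence is thin and that number will not transfer to beetles. Film independent groups of each sex at two generous heights. For every metric, compute d = (lower-lid mean − higher-lid mean) / the larger standard deviation, then regress female d on male d across walking metrics. A slope far from one, or sizeable d in both sexes (0.2 is small, 0.8 large), argues against the lower lid. Examine the wall zone and centre separately, since whole-dish averages can miss changes.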